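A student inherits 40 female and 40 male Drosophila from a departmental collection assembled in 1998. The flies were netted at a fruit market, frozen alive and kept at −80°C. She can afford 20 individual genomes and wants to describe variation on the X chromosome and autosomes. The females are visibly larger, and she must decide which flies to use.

**1. Most people would start with the large females. Is that sensible here?**

Yes. They offer more tissue and two X chromosomes, whereas a male supplies one X at half depth. She should take 20 females.

**2. When would that choice backfire, and why not now?**

Among tiny insects air-dried on pins a century or two ago, preservation seems to matter more than size. The larger females tend to give the weak libraries, perhaps because slow drying prolongs decay, and even a 1 mg male can sequence well. Reports are sparse and conflicting, so anyone using pinned flies should compare the sexes within their own collection. Her flies were frozen alive and never went through that drying period.

**3. How should she budget and check the work?**

She should use her standard extraction, divide reads evenly and keep an ordinary reserve with no extra allowance for females. A shallow run will reveal any library with short inserts, poor mapping or heavy duplication. X depth about equal to autosomal depth will confirm each fly's sex.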